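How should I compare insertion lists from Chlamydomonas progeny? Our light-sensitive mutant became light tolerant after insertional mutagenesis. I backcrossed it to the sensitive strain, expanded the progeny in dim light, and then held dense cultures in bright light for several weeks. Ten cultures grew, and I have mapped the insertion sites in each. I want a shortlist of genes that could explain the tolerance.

Shortlist anything from the tolerant parent found in eight or more cultures. Weeks of bright light select for fresh suppressors, and if many genes can mutate to give tolerance, a culture that never inherited your insertion can still turn green. Intersecting all ten lists lets that culture erase the answer.

The cutoff comes from a binomial calculation: allow the fewest absences that retain the cause over 95% of the time. Assuming 5% independent exceptions, requiring ten retains it about 60% of the time, nine gives 91%, and eight gives 99%. About 5% of unlinked insertions will also reach eight. That exception rate is only a guess, so revise it as you genotype.

Hold on to near misses even if you see a perfect match. Verify each absence by PCR, then cross that culture to an original tolerant line. Sensitive recombinants indicate separate suppressor loci, which leaves your candidate standing. Tolerance mapping to the same locus counts against it. Finish by confirming the gene with an independent allele.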